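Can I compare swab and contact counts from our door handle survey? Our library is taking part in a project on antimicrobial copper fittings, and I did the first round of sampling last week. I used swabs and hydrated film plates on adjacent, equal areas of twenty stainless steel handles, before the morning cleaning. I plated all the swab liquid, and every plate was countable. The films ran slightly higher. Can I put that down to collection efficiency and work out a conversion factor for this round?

**Best answer:** Yes, that is a reasonable reading. The time to worry is when the sampled surface is itself copper. There, contact plates can show 100–1,000 times more colonies than swabs, probably because cells injured by the metal recover on gel but cannot withstand rubbing and elution. An ordinary collection correction then falls far short.

Your handles are stainless steel, so that source of injury is absent. The two methods normally come close on steel, and a small shortfall is what you would expect from cells staying in the swab tip.

Go ahead with the usual paired calculation. For each handle, take log10(film count) − log10(swab count). Average those differences and raise 10 to that average to get your factor. For a 95% confidence interval on the log scale, use the mean ± 2.09 × SD/√20, then raise 10 to each limit. Multiply swab counts by the factor to express them as film equivalents, and label them as converted.

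You need no additional injury correction. If a later round includes copper handles, measure a separate factor for those.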